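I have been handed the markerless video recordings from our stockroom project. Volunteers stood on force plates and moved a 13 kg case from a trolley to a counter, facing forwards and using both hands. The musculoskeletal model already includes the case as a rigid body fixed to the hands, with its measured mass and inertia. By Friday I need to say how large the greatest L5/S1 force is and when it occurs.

Most people would run the model and take its maximum. But my attached case loads the hands fully while the trolley or counter still supports it. Peaks in the first and last quarters of handling could therefore be up to about 25% high, and shifted towards pickup or placement. Findings differ between labs, so I'll check ours. The maximum vertical pelvis residual, the model's artificial balancing force, should stay below 5% of peak net external force. Averages could hide a spike. Before quoting size or timing firmly, I'll need measured hand forces.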